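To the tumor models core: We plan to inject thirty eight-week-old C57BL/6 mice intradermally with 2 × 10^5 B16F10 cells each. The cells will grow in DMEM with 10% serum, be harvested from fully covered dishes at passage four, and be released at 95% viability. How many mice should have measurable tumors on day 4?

Your plan specifies the test more carefully than the conditions leading up to it. Living things carry those conditions with them, because the states they induce take time to fade. Mice housed alone from the day before watching others learn to fear a tone, for instance, later learn that fear less well than group-housed observers. Nobody knows why.

Your cells will arrive with a history of crowding. Confluent B16F10 cultures turn dark and dendritic and form tumors less well, probably because they differentiate. Expect smaller or missing tumors, though we can't say how many.

A black pellet is a warning even in this melanin-making line, and trypan blue cannot clear it. Keep every passage below 80% confluence, and accept gray-to-white pellets. If one is black, discard the culture and thaw another vial. With cells grown that way and injected well, over 90% of mice should have tumors exceeding 2 mm on day 4.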